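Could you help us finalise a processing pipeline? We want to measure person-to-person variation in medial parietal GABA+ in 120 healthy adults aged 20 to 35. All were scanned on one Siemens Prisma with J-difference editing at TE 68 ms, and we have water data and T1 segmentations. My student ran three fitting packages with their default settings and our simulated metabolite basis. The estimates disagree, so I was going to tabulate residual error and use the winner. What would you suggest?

Ranking by residual error is common, but here it may reward the worst package. About half the 3.0 ppm signal is macromolecular. With no term for it, a fit can broaden GABA until it covers that signal and the neighbouring 3.2 ppm feature, leaving little error and probably excessive estimates. I suggest this plan.

1. Give most of your attention to cohort-average plots of data, components, baseline and residual. Prefer a package that keeps GABA clear of 3.2 ppm without lifting the baseline into the main peak, even if its residual is larger.
2. If possible, rerun with a stiff baseline and a 3.0 ppm macromolecule Gaussian, scaled to two protons and 14 Hz wide at half height. Add it to GABA for reporting, and inspect both for broadening again.
3. Because GABA is more abundant in grey matter, rank-correlate each method's water-referenced estimates with grey matter fraction. Leave tissue correction off and exclude bivariate outliers.
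4. Resample participants to obtain intervals for the differences between correlations, and set aside any clearly weaker method.

That correlation is only a stand-in for accuracy, so resolve close calls with the plots.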